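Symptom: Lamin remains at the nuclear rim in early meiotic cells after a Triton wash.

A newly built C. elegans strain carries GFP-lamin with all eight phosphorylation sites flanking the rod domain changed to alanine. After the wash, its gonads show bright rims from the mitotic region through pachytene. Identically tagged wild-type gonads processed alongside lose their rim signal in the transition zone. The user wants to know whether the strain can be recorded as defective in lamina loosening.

This pattern arises when lamin misses the phosphorylation that normally makes it detergent-soluble at meiotic entry. Early meiotic nuclei then hold on to their lamin much as mitotic nuclei do.

Extraction can mislead when a mutant keeps some of the relevant sites and washes out like wild type. The remaining phosphorylation may permit extraction without supporting the normal movement of lamin into the nuclear interior, and finding that defect takes rim-to-interior ratios from unextracted gonads. This strain lacks all eight sites and visibly resists the wash, so there is no normal-looking result to conceal a defect. Score the extraction as usual.

1. Dissect age-matched mutant and wild-type animals in parallel. Leave some gonads unextracted to confirm that both strains start with visible rims.
2. Treat the others with 0.5% Triton X-100 in PBS for five minutes.
3. Fix in 2% formaldehyde for ten minutes, wash, and image within a day using matched settings.
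4. Locate the mitotic region and the crescent-shaped transition-zone nuclei with a DNA stain.
5. Measure background-subtracted rim intensity in both regions. For each gonad, calculate retention as 100 × mean meiotic rim intensity/mean mitotic rim intensity.
6. Confirm that wild type loses signal at meiotic entry and regains resistance by mid-pachytene. This shows that the wash was effective and selective for stage.
7. Compare retention between the strains, counting each gonad as one replicate.

If retention is consistently higher in the mutant, record it as defective in loosening, as judged by detergent resistance. Healthy growth does not contradict this, because worms lacking these eight sites are viable. Avoid describing the lamina as stiffer, since the wash does not measure mechanics.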